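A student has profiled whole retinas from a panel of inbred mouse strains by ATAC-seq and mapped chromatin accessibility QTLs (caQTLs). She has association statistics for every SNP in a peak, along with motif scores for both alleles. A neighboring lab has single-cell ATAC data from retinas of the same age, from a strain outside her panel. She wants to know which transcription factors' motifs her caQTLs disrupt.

**Why not rely on one retina-wide enrichment test?**
A cone-specific factor affects few peaks, so unrelated caQTLs and nonfunctional motif matches elsewhere swamp its signal.

**What should she compare?**
Within each cell type's accessible regions, she should compare how often caQTLs and tested, non-associated SNPs alter each motif, using Fisher's exact test and correcting across all tests. Both groups must come from those regions, or ordinary motif content could masquerade as genetic effects.

**Where can she get the regions?**
Her neighbors' data will do. They only define regions, so the strain need not match.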